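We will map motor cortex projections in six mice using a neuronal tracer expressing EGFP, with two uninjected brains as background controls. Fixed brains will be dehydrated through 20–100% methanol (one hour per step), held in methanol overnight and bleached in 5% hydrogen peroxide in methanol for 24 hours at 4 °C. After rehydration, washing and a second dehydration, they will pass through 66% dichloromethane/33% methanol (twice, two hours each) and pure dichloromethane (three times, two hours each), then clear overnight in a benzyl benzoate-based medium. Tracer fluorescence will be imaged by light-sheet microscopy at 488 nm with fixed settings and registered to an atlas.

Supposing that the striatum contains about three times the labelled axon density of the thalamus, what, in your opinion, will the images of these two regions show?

The signal begins as EGFP made in cortical neurons and distributed along their axons. Fixation holds the protein in place and usually preserves much of its fluorescence, so at this stage the striatum should still carry about three times the thalamic signal. That fluorescence, however, depends on a properly folded, hydrated protein barrel around the chromophore.

The methanol series and overnight soak strip away water and denature the barrel. The protein remains crosslinked in the axons, but most of it goes dark. A day in 5% peroxide adds oxidative damage, so rehydration is unlikely to restore much. Any surviving fraction then faces a second dehydration, dichloromethane and a benzyl benzoate medium, which also preserves EGFP poorly. This sequence resembles iDISCO+, in which antibodies carrying solvent-stable dyes supply the signal after rehydration. Here no such labelling is included.

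A uniform partial loss could preserve the ratio, provided that axons remained well above background. The likely loss is nearly complete, however, and thin axons contain little EGFP to begin with. Tissue autofluorescence is also substantial at 488 nm, even after bleaching. It can provide enough anatomy for good atlas registration, so the pipeline could return plausible regional numbers that mostly describe background.

Both regions will most likely show dim autofluorescence with few or no traceable axons, looking much like the uninjected brains, and the threefold difference will not be recovered. At most, a faint remnant may survive at the injection site. The remedy is to permeabilise, block and stain with anti-GFP after rehydration, using a far-red dye such as Alexa Fluor 647, then image near 640 nm and retain 488 nm for registration. Alternatively, an aqueous method such as CUBIC can preserve native fluorescence. Either route should be piloted on one brain before all six are committed.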